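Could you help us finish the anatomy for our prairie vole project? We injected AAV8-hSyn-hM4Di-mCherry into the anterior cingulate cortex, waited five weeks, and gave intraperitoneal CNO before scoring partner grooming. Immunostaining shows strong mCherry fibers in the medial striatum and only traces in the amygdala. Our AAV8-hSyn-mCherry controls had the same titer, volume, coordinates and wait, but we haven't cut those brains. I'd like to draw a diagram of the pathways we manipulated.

Cut the control brains first, because their free mCherry traces axons independently of the receptor. The fusion may leave receptor-poor amygdala axons invisible, although CNO acting at their cell bodies could still reduce their output.

Confirm that both groups have similar cortical cell-body labeling, then stain and image matched target sections identically. I can't predict whether the maps will differ in voles. Draw every pathway that either construct reveals and label it "potentially inhibited." If the controls show amygdala fibers, that arrow belongs in your diagram, however faint the fusion staining is.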